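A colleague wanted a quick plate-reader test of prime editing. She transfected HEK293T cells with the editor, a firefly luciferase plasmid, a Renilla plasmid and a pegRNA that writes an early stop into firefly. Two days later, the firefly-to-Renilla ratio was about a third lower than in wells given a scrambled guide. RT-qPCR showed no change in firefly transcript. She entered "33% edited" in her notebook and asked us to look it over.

Readings like hers can have two sources. Some plasmids acquire the stop, and a nickase aimed at a reporter can also lower its protein without writing anything. A scrambled guide never takes the editor to the gene, so it misses that effect, and Renilla cannot be assumed to cancel it. Steady mRNA is no reassurance, because the effect, whose mechanism is unknown, can leave transcript levels intact.

Her entry should read "33% less signal; editing unmeasured and probably lower."

She should repeat the plate with a third group, given the same pegRNA and Cas9 H840A nickase lacking reverse transcriptase, to learn how large the background is for luciferase. At 48 hours she should collect both lysate and DNA, then deep-sequence the target. Her efficiency is the share of aligned reads with exactly the intended edit, with indels listed separately.

As a cross-check, she can calculate 1 − P/K from the normalized editor (P) and nickase (K) signals. That approximation is unvalidated, so sequencing settles any disagreement.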